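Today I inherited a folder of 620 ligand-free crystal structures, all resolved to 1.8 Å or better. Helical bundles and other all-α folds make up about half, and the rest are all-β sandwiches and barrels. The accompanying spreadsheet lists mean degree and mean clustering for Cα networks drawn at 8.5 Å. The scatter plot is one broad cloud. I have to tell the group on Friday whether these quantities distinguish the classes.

My first instinct is to blame averaging, since neither number records how far apart linked residues are in sequence. But I have only seen one cutoff. At 8.5 Å, triangles form everywhere. Around 5.5 Å, helical contacts two and three residues apart should still close them, while sheets should have few. That explanation is only likely, so I need to test the cutoff directly.

I'll rebuild from 5.0 to 6.0 Å in tenths, then in half-ångström steps to 8.5 Å, leaving adjacent residues linked. Each protein gets k = 2E/N from its E links and N residues. It also gets C, the residue mean of 2t/[d(d−1)], with d neighbours sharing t links.

I'll set families aside first, fit logistic regressions on k and C, and let the training data choose the cutoff. Shorter won't always be better: at 5.0 Å, clustering nearly vanishes and the classes can trade places.

On Friday I'll show held-out accuracy per class and the width of the usable window. Any remaining overlap speaks only for the distances I tried.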